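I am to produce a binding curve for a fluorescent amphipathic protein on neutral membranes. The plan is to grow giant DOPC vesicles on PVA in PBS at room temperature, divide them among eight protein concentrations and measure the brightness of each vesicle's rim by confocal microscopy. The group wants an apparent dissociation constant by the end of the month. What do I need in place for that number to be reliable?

Most people would tap the growth chamber, collect what floats off and start titrating. That works in low-salt Tris, but in PBS the DOPC sits on the PVA as tightly packed, attached domes, and tapping sheds them as clusters. Where vesicles touch, I couldn't assign the rim signal to one membrane or assume that the protein reaches it freely. Those errors would go straight into the fit.

So the curve depends on harvesting by gentle pipetting. I'll coat a 22 mm circle of PVA uniformly with 5 µl of labeled DOPC at 1 mg/ml, vacuum dry it for two hours or more, and swell it in 1 ml of PBS for an hour. Then I'll ease 200 µl in and out of a tip held just over the film. There will be no tapping, and no sonication, which adds attached debris and internal tubules.

The vesicles will go by cut tip into wells treated with 3 mg/ml beta-casein. I'll select isolated, clean ones in the lipid channel and fit the curve to their rims.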